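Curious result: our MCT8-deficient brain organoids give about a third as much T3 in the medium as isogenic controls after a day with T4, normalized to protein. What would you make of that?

The likeliest explanation is that less T4 is reaching DIO2 inside the cells, which fits MCT8 loss well. The remaining third could reflect entry through other transporters, such as OATP1C1 or the LATs. However, T3 in the medium reflects uptake, conversion, degradation and export together, so for now I'd call it reduced net T3 release.

I'd consider the explanations in this order:

1. T4 uptake is reduced. Measure labeled T4 uptake over about 5 to 30 minutes, washing quickly in ice-cold buffer with albumin. Lower uptake with preserved DIO2 activity in homogenates would support this.
2. T3 is made but retained, since MCT8 also exports it. Neural precursors might also hold on to their T3, which would matter if your mutants are less mature. Extract the organoids alongside the medium. A higher tissue-to-medium T3 ratio with a similar total would indicate trapping.
3. The mutants contain fewer DIO2-expressing cells. Protein normalization won't correct for delayed glial development or necrotic cores, so compare size-matched organoids and check DIO2 with radial glial and astrocyte markers.
4. Inactivation is faster. More DIO3 activity, with more reverse T3 and 3,3'-T2 relative to T3, would point this way, whereas poor entry should lower all the products.

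The most informative next experiment is to measure T4 and those metabolites in both tissue and medium at 6 and 24 hours. Use T3-free medium, since standard B27 contains T3, and keep albumin identical between lines. Include cell-free wells, because T3 contaminating the T4 can distort your ratio. Assay sibling homogenates with about 1 to 2 nM labeled T4 and 20 mM DTT, plus at least 10 nM unlabeled T3 to protect the labeled product from DIO3. If the difference disappears once the membranes are broken, transport is the likely limit.

I'd want this in at least three independent differentiations, ideally with a second clone. If it remains ambiguous, restoring MCT8 is the strongest test, while treating controls with about 10 µM silychristin is quicker and separates acute transport from developmental effects. Save some RNA too, since blunted HR and KLF9 induction by T4, with a preserved response to Triac, would show that the transport defect affects signaling.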